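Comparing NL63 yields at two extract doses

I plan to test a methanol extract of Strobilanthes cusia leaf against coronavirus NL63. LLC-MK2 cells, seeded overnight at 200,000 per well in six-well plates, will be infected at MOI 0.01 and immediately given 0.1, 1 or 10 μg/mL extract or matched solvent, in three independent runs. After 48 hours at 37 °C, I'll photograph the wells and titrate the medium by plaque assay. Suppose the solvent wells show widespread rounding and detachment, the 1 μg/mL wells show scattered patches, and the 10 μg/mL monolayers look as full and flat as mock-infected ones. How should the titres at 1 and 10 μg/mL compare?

The plaque count reflects virus that is made in cells, released into the medium and still infectious when plated. At MOI 0.01, only about 2,000 to 4,000 cells are infected initially, so widespread damage implies substantial spread. Scattered patches indicate restricted spread, and an intact monolayer indicates less still.

At the production step, a toxic extract could lower yield by killing host cells. However, explaining a severalfold drop this way would require losing most of them, whereas the highest dose leaves a monolayer resembling mock. Subtler metabolic impairment remains possible, and a viability assay on uninfected, treated cells would address selectivity, but it would also lower the titre.

After production, some virus stays cell-associated and some decays at 37 °C. Could the destroyed solvent wells, or the patchy wells, have peaked early and lost their virus? The 1 μg/mL wells retain plenty of producing cells at 48 hours, so decay is unlikely to reverse the comparison between doses. Finally, extract travels into the plaque assay, but serial dilution largely removes it, and any residual inhibition would reinforce the same order.

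The titre should therefore be lower at 10 μg/mL than at 1 μg/mL, with both below solvent. The photographs cannot establish the fold difference, and an intact monolayer may still release detectable virus.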